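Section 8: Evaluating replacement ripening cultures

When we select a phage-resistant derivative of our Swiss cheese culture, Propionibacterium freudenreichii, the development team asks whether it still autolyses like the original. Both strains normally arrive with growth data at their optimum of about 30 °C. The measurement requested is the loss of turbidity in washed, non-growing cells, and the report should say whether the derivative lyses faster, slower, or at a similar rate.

Build the test around two temperatures, each with and without detergent, and regard detergent-free buffer at 37 °C as a principal result. Slow clearing at 30 °C makes Triton X-100 attractive, but its action on membranes can remove the very difference being sought.

1. Start three or more separate cultures per strain and harvest at about OD600 0.6. Separate cultures reveal biological variation.
2. Collect the cells at 4 °C for 15 minutes at 5,000 × g. Rinse once with 50 mM potassium phosphate, pH 7.0, to remove nutrients, then adjust to about OD600 0.7 in that buffer.
3. Load one plate for 30 °C and another for 37 °C. Put every suspension on both, with and without 0.05% Triton, so that the effects of warmth and detergent can be separated. Protect the 37 °C pair if space runs out, and cut extras such as heat-killed cells first.
4. Measure at 15-minute intervals. Prolong the run when both strains stay turbid, because minimal lysis cannot establish equivalence.
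5. Express lysis as 100 × (1 − ODt/OD0), using blank-corrected values at time t and time zero, to put all wells on a percentage scale.
6. Weigh each condition's strain gap against culture-to-culture scatter, allowing for either direction. Confirm on a second day. Agreement in Triton does not cancel a reproducible gap in warm plain buffer.
7. Check halos on killed Micrococcus agar to aid interpretation. Equal halos with a gap only in plain buffer hint at the membrane, though this remains hypothetical. A gap persisting in detergent favors wall or hydrolase changes.
8. Before blaming a particular mutation, restore the original gene and retest under the condition that separated the strains, since other mutations may be present.

Support for these conditions is limited to one Lactococcus lineage. Confirm that the warmer plate really lyses faster, and assess behavior in cheese directly.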